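Hypothiocyanous acid (HOSCN) stalls *Staphylococcus aureus* more readily in LB than in supplemented RPMI. In LB, expect about a one-hour delay at roughly 135 µM and two hours at 250 µM, followed by growth at the normal rate. In RPMI, even 250 µM causes no notable delay. Choosing RPMI to keep rich broth from quenching the oxidant can therefore make a good stock look inactive. Use LB when you need a temporary stall.

The cause is unknown. RPMI might remove HOSCN faster, or cells grown in it might tolerate more, so continued growth does not establish resistance.

Generate HOSCN freshly with lactoperoxidase, filter out the enzyme, and quantify the HOSCN by bleaching of 2-nitro-5-thiobenzoate. With a 1 cm path, molarity equals ΔA412 × dilution factor / (2 × 14,150). Grow three independent LB cultures to an OD540 of 0.5, split them, and add 176 µM HOSCN or an equal volume of buffer. Harvest RNA at 30 minutes and follow the remaining culture's density for about four hours. These conditions are workable for expression profiling, though not shown to be the best.

Before sequencing, confirm that viable counts at harvest have not fallen below pretreatment counts, because regrowth can hide partial killing. Also confirm induction of the HOSCN reductase gene, expecting roughly 30-fold by Northern blot and, later, around 100-fold by RNA-seq.

The medium difference holds for mid-log strain COL given single doses up to 250 µM, with the RPMI containing 0.75 µM FeCl2 and 2 mM glutamine. The induction figures apply to *merA* in LB. For another strain or density, titrate 0, 94, 136, 176 and 250 µM and choose a recoverable delay that outlasts your sampling time. Check before relying on this ranking of media for other oxidants.

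RPMI remains appropriate when your question requires host-like conditions, and unchanged growth there does not rule out a transcriptional response. If you need RPMI, first give density-matched cultures in both media 0, 176 and 250 µM from one batch, and check the stock if neither stalls. If only LB cultures stall, follow HOSCN for 30 minutes in each cell-free medium against medium blanks: faster loss in RPMI calls for dosing by measured exposure, while similar loss calls for comparing washed cells in a common buffer.

By default, use LB, add 176 µM fresh HOSCN at an OD540 of 0.5, and harvest at 30 minutes.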